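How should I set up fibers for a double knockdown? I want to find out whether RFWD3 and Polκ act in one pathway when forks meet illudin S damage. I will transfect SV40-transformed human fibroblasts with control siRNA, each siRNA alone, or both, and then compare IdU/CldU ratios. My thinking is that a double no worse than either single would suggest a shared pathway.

Your comparison needs a clear defect in each single knockdown, and that makes the timing of IdU the main choice. The usual protocol adds it as soon as the drug is removed. In at least one line of this type, even PCNA-K164R cells show only slight shortening at that point. Label 3 h after washout and their tracks are significantly shortened, while wild-type tracks are not. The later label also reveals shortening after Polκ or RFWD3 depletion in that line. If you label too soon, your singles and double could look alike just because none shows much of a defect yet.

Give 25 µM CldU for 30 min and 50 ng/ml illudin S for 1 h. Wash, leave the cells in drug-free medium for 3 h, and give 250 µM IdU for 30 min. Four hours go unlabeled, so measure the two colors without requiring them to join.

Run all four siRNA conditions with drug and vehicle on this schedule, and interpret the double once both singles show drug-dependent shortening.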